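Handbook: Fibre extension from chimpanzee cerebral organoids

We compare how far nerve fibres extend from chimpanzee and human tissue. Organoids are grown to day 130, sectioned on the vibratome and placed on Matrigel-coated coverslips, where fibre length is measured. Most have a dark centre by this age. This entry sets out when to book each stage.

1. Leave organoids whole until plating day. Cutting ahead limits necrosis, but slices floated for even a few days can fail to stick to glass.
2. Section, allow only 1–3 hours of incubator recovery, and plate immediately, because fresh slices attach better.
3. Keep slices with dead centres if their rims are healthy. The core tends to drop out, leaving a living ring that attaches and sprouts.

The evidence is qualitative, with no known cutoff. Before introducing a delay, compare delayed and same-day slices from one batch.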